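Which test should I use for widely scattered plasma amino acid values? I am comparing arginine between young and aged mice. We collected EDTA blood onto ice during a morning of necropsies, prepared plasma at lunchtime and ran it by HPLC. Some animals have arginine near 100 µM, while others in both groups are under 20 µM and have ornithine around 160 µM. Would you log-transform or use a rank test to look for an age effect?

Arginine can keep turning into ornithine after mouse blood is drawn, even on ice. Arginase is the likely cause, and about two hours can be enough to produce your lowest values. Arginine normally exceeds ornithine, at around 100 µM against 65 µM in fasted males on chow. Neither of your tests can recover what was circulating.

Add arginine and ornithine for each mouse. If the low-arginine animals have much the same total as the rest, suspect conversion, however clean the draws looked. Do not report these as circulating levels or rescale them, because tubes change by different amounts.

To answer the age question, collect again with a centrifuge at the necropsy bench. Spin each EDTA sample the moment you have it, quick-freeze the plasma, note the elapsed time and keep it at −80°C. Remove protein promptly when you thaw it for HPLC, as plasma carries arginase too.

This artifact rests on limited observations, and its time course is unsettled. You can test it by dividing several draws from each age group, spinning half at once and leaving half on ice until lunchtime.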